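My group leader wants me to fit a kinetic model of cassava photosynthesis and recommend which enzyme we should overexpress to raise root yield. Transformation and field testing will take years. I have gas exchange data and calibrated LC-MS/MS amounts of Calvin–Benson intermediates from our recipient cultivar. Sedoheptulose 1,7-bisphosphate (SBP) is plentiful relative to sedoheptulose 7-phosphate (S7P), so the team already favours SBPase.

My ranking depends on that SBP value. Roughly half of cassava's signal may lie outside the cycle, which calibration cannot detect, and the model would read the excess as sluggish SBPase.

I need an hour's ¹³CO₂ time course on our own cultivar. I'll estimate active SBP and S7P by multiplying each total by the fraction of its molecules carrying any label at the plateau, then fit those. I'll also refit with the SBP measurement omitted. If SBPase wins only with total SBP, I can't recommend it on these data.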